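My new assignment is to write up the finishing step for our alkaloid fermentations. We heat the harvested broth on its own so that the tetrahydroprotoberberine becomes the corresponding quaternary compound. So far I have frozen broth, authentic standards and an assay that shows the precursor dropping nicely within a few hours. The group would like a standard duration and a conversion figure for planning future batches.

I need to base the duration on product, because it lags far behind precursor loss. The early gap often closes substantially with further heating, and a day and a half at 98 °C can yield about fourfold more than four hours.

I will therefore sample replicates at the start, at four hours and every half day until product flattens within error. Conversion is (plateau product − starting product)/starting precursor, in molar units. It ranges from roughly a third to 80% for unknown reasons, so I will remeasure whenever our medium, vessel, aeration or temperature changes.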